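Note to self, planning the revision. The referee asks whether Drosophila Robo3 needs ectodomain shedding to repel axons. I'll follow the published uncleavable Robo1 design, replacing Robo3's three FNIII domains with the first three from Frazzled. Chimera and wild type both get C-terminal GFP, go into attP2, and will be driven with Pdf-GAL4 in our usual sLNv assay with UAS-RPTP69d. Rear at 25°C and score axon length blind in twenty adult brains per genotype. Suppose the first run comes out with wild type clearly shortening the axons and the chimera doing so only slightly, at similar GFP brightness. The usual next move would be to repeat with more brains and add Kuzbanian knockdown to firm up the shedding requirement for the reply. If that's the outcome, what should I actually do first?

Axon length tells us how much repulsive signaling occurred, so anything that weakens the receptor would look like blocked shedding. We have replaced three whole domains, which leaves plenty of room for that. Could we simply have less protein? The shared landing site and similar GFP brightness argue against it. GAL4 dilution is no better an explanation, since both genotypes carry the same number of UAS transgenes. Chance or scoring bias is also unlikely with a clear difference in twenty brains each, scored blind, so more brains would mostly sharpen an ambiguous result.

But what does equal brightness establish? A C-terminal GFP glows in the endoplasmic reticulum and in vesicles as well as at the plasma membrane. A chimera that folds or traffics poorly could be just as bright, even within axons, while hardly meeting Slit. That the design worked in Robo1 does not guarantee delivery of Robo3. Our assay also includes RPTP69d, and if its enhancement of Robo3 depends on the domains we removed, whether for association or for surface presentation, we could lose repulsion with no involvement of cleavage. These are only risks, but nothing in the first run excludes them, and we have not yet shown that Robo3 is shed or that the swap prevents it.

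That last gap comes first, because a chimera that is still cut says nothing about shedding, however well it traffics. Our tag makes the test easy, since shedding should leave a shorter fragment carrying GFP. We express both constructs at similar levels in S2 cells, blot for GFP, and compare the fragment as a share of fragment plus full-length receptor.

We could not predict that blot from the design. Limited experimental evidence on Robo3 indicates that this swap leaves cleavage unchanged in cultured cells and removes detectable binding to RPTP69d, which normally raises the receptor's surface level. That loss could explain our weak phenotype, although it is not established in flies.

So we run the blot now and hold the extra brains and Kuzbanian knockdown. If the fragment persists, we map Robo3's own cleavage region by sizing it against truncation standards, then make small substitutions there, keeping the native FNIII domains wherever possible. A replacement goes into flies only if it is clearly cut less, still co-immunoprecipitates RPTP69d, and still rises at the surface when RPTP69d is added. Until then, our reply cannot claim that repulsion requires shedding.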